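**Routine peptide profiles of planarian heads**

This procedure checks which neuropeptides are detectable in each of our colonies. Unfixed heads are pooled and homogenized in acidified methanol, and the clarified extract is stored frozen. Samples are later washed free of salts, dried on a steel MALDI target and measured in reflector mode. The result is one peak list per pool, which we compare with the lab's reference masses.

We normally dry samples by evaporation, whose drawback is capillary stress that can crack rinsed, fragile tissue sections. For imaging, such sections go directly from isopropanol into supercritical CO₂ drying. These heads have been homogenized, however, so there is no tissue structure to crack, and ordinary drying is correct.

1. Evaporate the methanol and redissolve the extract in 0.1% trifluoroacetic acid, because organic solvent weakens binding in the next step.
2. Load a conditioned C18 tip and wash it with the same acid solution to remove salts that suppress ionization.
3. Elute in a few microliters of 50% acetonitrile with 0.1% trifluoroacetic acid, keeping the volume small to concentrate the peptides.
4. Mix with an equal volume of α-cyano-4-hydroxycinnamic acid solution and spot 1 μl in triplicate, since crystallization varies.
5. Let the spots dry in air so that peptides crystallize with the matrix.
6. Calibrate on nearby standards for accurate masses, then sum shots across each spot to average out unevenness.
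7. Exclude peaks found in an extraction blank before matching, so that contaminants are not counted.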